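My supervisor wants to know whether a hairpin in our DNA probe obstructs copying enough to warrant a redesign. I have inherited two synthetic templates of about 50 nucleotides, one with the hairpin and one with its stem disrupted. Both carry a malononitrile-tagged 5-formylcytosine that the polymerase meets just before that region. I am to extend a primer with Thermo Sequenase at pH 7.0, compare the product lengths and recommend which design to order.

A rushed gel could blame the hairpin for stops caused by the tag, or bury a real hairpin effect beneath them. Despite reading as T, the adduct takes both A and G here, and inserting A makes the polymerase pause. More dATP would worsen that.

I'll copy both templates with dGTP at 150 µM, dATP at just 37.5 µM, and dCTP and dTTP at 75 µM each. Experience with this mix is limited, so I'll measure the remaining stall on the disrupted-stem template. Only stopping beyond that baseline will count towards a redesign.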